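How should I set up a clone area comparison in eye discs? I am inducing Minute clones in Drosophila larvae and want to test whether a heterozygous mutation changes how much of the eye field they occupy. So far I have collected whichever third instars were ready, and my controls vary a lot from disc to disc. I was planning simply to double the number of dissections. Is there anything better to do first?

Sex the larvae before dissecting, and compare mutant with control within one sex and one heat-shock batch. In the wing pouch, Minute cells cover far less area in males, so pooling adds scatter and an uneven sex ratio can imitate a genetic effect. That evidence comes from one laboratory and may not carry over to eyes, so check male and female siblings from one vial. Also score apoptosis at clone borders separately. In wings it shows no detectable sex difference despite the coverage gap, so area alone cannot establish stronger competition.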